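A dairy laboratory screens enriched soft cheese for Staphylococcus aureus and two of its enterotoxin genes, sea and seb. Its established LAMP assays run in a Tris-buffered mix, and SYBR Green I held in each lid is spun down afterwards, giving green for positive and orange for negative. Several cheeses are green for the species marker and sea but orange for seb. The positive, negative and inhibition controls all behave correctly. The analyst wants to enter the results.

**Question 1. When can a LAMP tube contain amplified DNA and still show the negative colour?**

This is a risk when the dye is a pH indicator. Xylenol orange, for example, turns yellow only after amplification has driven the pH from about 8.5 to below 6.7. A weak primer set in food extract may make product without making enough acid, even while other targets work well. Such assays need each target validated in spiked food, with negatives confirmed until that is done.

**Question 2. Could that mechanism explain the orange seb tubes?**

No. SYBR Green I binds DNA, so its signal comes from the product itself. The mix is buffered, and no fall in pH is needed for a tube to turn green. Although the result is judged by colour, there is no acidity threshold to miss.

**Question 3. What should the analyst enter?**

She should record S. aureus and sea as detected and seb as not detected, subject to the assay's usual detection limit. The controls support the run, and the orange tubes need no second readout.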